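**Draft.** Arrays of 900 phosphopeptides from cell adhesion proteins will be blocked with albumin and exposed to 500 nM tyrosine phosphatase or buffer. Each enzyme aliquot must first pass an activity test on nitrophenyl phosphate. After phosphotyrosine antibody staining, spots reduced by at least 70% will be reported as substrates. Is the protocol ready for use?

**Comments.** The activity test disposes of the familiar fear of a spoiled enzyme. However, treated and control samples differ by more than the action being studied, and incidental differences can mimic that action. Plant stem pieces shaken in liquid medium with solvent but no chromosome-doubling drug can still produce shoots with doubled chromosomes, possibly from stress, inflating the drug's apparent success.

Here the incidental difference is added protein, which could conceal intact phosphotyrosine and inflate the substrate count. Signal lost relative to buffer does not prove phosphate lost: an inactive mutant can score more hits than active enzyme, for reasons not understood. Make these additions first.

1. Include a catalytic mutant at 500 nM, and investigate shared hits, which may reflect substrate trapping.
2. Before staining, strip duplicate treated and buffer slides in 6 M and then 3 M urea, 20 minutes each, and wash with water. Recovered signal points to bound protein.
3. Report substrates only once soluble peptides yield dephosphorylated product by HPLC.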